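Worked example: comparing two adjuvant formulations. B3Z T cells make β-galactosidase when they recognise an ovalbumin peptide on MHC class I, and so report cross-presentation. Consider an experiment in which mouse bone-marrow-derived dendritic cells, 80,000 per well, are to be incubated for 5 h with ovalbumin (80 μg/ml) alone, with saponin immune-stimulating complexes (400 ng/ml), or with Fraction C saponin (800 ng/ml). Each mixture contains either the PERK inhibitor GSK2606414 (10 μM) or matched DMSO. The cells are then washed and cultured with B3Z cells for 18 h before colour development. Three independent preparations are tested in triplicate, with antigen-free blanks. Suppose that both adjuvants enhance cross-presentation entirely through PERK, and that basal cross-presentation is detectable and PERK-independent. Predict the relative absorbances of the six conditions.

Let's put the amounts on the board first. Ovalbumin at 80 μg/ml is about 1.8 μM, or roughly a billion molecules per dendritic cell in 100 μl, so antigen won't run out. Delivery into the class I pathway is limiting, which leaves room for an adjuvant effect. The inhibitor acts in cells at roughly tens to hundreds of nanomolar, so 10 μM should keep PERK blocked throughout the pulse.

Could that dose kill the cells or lower surface MHC I, mimicking a specific block? To erase, say, a threefold enhancement that way, we would need to lose about two thirds of the presenting capacity after only 5 h of exposure. That is unlikely, and such a general loss would also pull down the ovalbumin-only signal. Since basal presentation is detectable and PERK-independent, that pair gives us a built-in check. A limiting SIINFEKL pulse would cover damage peculiar to inhibitor plus saponin.

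Next we set 5 h of inhibition against 18 h of co-culture. Could PERK recover and restore the enhancement? The wash also removes free antigen and adjuvant, much of the internalised protein is degraded within hours, and a lipophilic inhibitor loaded far above its effective concentration takes time to clear. Some late presentation is possible, but a full rebound is unlikely. Meanwhile, the B3Z cells see only heavily diluted carry-over.

So we predict two high readings and four low ones. Complexes with DMSO and Fraction C with DMSO will both clearly exceed ovalbumin with DMSO. All three inhibitor conditions will sit at about the ovalbumin-with-DMSO level, still above the antigen-free blanks. We can't rank the two adjuvants from their mass doses, because they are different formulations.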